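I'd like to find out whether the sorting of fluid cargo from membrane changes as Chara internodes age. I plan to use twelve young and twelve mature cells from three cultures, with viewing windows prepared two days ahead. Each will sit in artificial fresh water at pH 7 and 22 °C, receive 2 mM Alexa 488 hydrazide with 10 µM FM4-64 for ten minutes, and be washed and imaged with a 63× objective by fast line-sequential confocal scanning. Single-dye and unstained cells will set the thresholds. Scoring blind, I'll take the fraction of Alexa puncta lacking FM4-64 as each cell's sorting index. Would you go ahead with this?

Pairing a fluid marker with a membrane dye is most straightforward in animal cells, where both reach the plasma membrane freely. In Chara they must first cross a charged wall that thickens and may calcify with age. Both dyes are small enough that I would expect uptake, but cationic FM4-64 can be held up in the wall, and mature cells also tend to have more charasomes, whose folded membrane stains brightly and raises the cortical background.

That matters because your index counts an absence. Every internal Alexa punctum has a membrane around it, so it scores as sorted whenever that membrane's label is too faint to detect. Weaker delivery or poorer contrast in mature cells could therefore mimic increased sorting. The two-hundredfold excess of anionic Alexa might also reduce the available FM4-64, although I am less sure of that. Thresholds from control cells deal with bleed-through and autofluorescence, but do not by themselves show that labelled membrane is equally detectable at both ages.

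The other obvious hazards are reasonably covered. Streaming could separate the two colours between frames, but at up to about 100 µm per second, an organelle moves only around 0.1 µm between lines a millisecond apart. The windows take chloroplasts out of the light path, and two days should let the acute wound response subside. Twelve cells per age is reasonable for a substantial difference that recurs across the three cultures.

That leaves delivery, and the question is whether both labels are present when the first vesicles form. If FM4-64 lags, early vesicles could lack it however bright the later ones become, and the index would partly measure passage through the wall.

Reasoning goes no further than that suspicion. It has been found experimentally that a brief warm pulse can leave a large share of Alexa puncta without FM4-64, whereas loading in the cold leaves few. Support for this is limited, and wall retention remains a suggested explanation.

I would go ahead only with revised loading. Give prechilled young and mature cells both dyes for 45 minutes on ice, so that they diffuse in while endocytosis is paused. Wash in ice-cold medium and chase for about 40 minutes at room temperature. Include a few warm-pulsed cells of each age with the same chase. A mismatch confined to those cells is probably due to labelling and should not be reported as sorting.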